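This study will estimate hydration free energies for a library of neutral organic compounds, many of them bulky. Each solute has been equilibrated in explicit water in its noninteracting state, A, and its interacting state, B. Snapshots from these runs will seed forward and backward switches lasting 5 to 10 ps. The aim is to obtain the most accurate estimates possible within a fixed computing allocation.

Switches will use enveloping distribution sampling with soft-core Lennard-Jones and electrostatic interactions retained:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))], where β = 1/kT.

Under linear coupling, water leaves a growing solute late and irreversibly. A negative s instead draws ΔU = U_B − U_A toward a moving offset, so delayed configurations feel stronger coupling and clear earlier.

For every compound, end-state means μ and standard deviations σ of ΔU will be calculated with production energy definitions and screened for singular overlaps. They determine E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Pilots will tune α from −10.

The parameter λ will change uniformly, and work will include the offset's contribution. The reported value will be the A-to-B Bennett acceptance ratio estimate plus E(1).

Because transfer between force fields is unconfirmed, a linear control will provide a reference dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2. Little improvement is expected for the smallest solutes. Compounds with poor overlap between forward and negated backward work will be rerun more slowly.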